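Platelet aggregometry is meant to show how readily platelets clump. In rested citrated blood, a diluent containing calcium beats plain saline when the activating peptide TRAP is added. Minutes after collection, the order apparently flips, for reasons nobody knows. The winner depends on the delay.

I also read about making protein in medaka fish eggs. Two plasmids that tie when injected into the cytoplasm, as is customary, differ widely in the yolk, possibly because one promoter is especially active around it. I see no common mechanism, but each ranking belongs to a setting that is easily left unvaried.

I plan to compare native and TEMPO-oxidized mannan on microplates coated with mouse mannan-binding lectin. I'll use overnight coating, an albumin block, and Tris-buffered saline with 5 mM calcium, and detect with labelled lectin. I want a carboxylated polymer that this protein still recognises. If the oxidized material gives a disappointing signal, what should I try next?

I would have tested two chemically different things at just one point on a dial. If their working ranges differ, the one further from its best will look intrinsically worse. My polymers correspond to the diluents or plasmids, and calcium concentration to the delay or injection site. I might abandon a batch because of my buffer.

With the human lectin, 5 mM calcium can exaggerate carboxylated mannan's disadvantage, even with calcium in enormous excess over carboxylate. Going to 30 mM or more repairs some of the deficit, but not all. For the mouse protein that is only a suspicion, and I can't assume a full reversal like the platelets'.

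Before making another batch, I'll run dilution curves of both polymers at 5, 30 and 100 mM calcium, with blanks for each, and keep the washes and detection at the matching level. If the buffer is partly responsible, the oxidized curve should move towards a stationary native curve. I'll judge the batch where that movement stops.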